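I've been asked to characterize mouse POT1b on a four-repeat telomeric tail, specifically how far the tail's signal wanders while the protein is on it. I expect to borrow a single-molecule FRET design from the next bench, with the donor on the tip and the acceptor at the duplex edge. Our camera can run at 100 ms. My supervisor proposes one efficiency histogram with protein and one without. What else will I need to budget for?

Those histograms could show binding, but they won't settle movement. Human POT1 on four repeats looks static when pooled while most of its molecules fluctuate. Its largest upward swings also roughly double when the acceptor goes from the junction to 4.5 base pairs inside the duplex. I can't assume that factor, or that best site, for the mouse protein, but similar behavior would make our plan understate the motion.

So I'll begin with the borrowed DNA, wash out free protein and read a few hundred traces for opposing dye changes. If I find them, I'll compare bare DNA, titrate protein and give a 30-minute challenge with ten-fold excess competitor. I can call the complex mobile if the bound signal survives and the fluctuations are independent of concentration.

Since extent is the question, I'll then compare acceptor sites, each against its own bound baseline. If the traces are quiet, four to five base pairs inside is my first try, though it isn't a proven rescue. Swings there get the same controls, and continued silence gets reported as no motion detected with these labels at 100 ms. I'm budgeting for a second acceptor strand.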